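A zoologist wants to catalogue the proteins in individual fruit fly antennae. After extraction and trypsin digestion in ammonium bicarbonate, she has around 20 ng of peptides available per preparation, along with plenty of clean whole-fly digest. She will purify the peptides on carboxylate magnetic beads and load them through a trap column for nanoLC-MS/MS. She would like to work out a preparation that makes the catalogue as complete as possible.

A peptide is identified only if enough of it reaches the spectrometer. On the way it touches tips, tubes and beads, and some probably stays adsorbed. A loss that is negligible from micrograms matters from 20 ng, so plain bead clean-up (SP2) shortens the catalogue.

It follows that a carrier should be present before clean-up, and that its residue must not spoil the separation. SDS becomes harder to use as input falls. Even 5% is workable with 250 ng, but with 10 ng only about 0.1% clears adequately, and 1% broadens peaks and leaves roughly a quarter of the identifications.

Polyethylene glycol (PEG), though usually regarded as a contaminant, meets both requirements on a trap system. At 0.01–0.1%, it can lift results above those of untouched digest, helping hydrophobic peptides most. This leads to the following procedure.

1. Dissolve equal parts PEG 200, 400, 600, 3000, 4000 and 8000 in water to 2% total.
2. For 0.1% in 15 µL, the stock volume is 15 × 0.1/2 = 0.75 µL. Add that to 14.25 µL digest.
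3. Add 6 µL washed carboxylate beads at 50 µg/µL, half hydrophilic and half hydrophobic.
4. Binding uses 95% acetonitrile, so add 19 × 21 = 399 µL. Mix, rest five minutes, magnetize two minutes and remove the liquid.
5. Resuspend twice in 500 µL acetonitrile, discarding each wash.
6. Release the peptides with two 54 µL portions of 2% acetonitrile. Pool them and centrifuge for ten minutes at 20,000 × g.
7. Concentrate and acidify the supernatant, with 0.001% PEG 20,000 in the injection vial.

Support is limited to plant material, and long-term instrument effects are unknown. She should therefore process triplicate 20 ng portions of whole-fly digest with 0, 0.01 and 0.1% PEG, compare them with unprocessed portions, and keep the smallest dose that delivers the whole gain.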